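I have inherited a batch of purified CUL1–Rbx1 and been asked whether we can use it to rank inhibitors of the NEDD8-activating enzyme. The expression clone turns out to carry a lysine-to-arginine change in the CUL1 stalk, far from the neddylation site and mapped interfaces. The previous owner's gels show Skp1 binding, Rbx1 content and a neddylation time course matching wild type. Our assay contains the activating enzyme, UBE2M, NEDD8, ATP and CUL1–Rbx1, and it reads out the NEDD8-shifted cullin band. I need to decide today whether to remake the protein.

When would those gels be too little to go on? They would fall short if I were claiming that this variant degrades a target normally. A mild scaffold change can preserve assembly and neddylation while apparently weakening the adaptor's grip on its substrate. For that claim, I would want adaptor–substrate binding and the response of variant cells to ligase depletion.

My reaction, though, contains no adaptor and nothing to be degraded. CUL1 only has to accept NEDD8, and that very activity has already been compared with wild type. There is no recruitment step that could fail unseen, so I will use this batch.

I will choose an enzyme concentration and time point within the linear range, then run each inhibitor as a dilution series with constant solvent and ATP. Vehicle and no-ATP lanes will define the top and bottom of the signal. For each lane, I will divide neddylated CUL1 by total CUL1, then fit the curves and rank the IC50 values. The batch record will list the substitution and say that it is cleared for neddylation assays.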